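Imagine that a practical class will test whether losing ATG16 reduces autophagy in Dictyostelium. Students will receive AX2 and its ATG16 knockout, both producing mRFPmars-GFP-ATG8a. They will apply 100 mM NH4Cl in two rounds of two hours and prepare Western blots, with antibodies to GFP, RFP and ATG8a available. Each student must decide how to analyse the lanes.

**1. Which band should be scored?**

Score the RFP-GFP fusion fragment at about 54 kDa. It should be recognised by the GFP and RFP antibodies, whereas the complete reporter, near 70 kDa, also reacts with anti-ATG8a. Students who rely on the standard free GFP band will detect nothing in either strain and miss the difference.

**2. What comparison answers the class's question?**

Compare that fragment in wild type and knockout after identical treatment, keeping 20–100 kDa on the membrane. Cells without ATG16 yield less, as do cells without ATG12. One proposed index, still unvalidated, divides the fragment's anti-GFP signal by the combined signal of fragment and complete reporter.

**3. What would a weaker band justify saying?**

It would support reduced autophagy without proving where the reporter is cut. Most likely, autolysosomes strip off ATG8a and spare the fluorophore pair, but cleavage outside lysosomes or during sample preparation is also possible. Check that reporter expression is similar, then report the weaker band as reduced processing consistent with an autophagy defect.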